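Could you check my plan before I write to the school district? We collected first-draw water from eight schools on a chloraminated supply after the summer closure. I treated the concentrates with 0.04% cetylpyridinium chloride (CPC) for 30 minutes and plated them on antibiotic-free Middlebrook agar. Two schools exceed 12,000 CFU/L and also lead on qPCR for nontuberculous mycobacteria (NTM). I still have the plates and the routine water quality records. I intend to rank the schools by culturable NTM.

Identify the colonies before ranking. Stagnant water can carry so many competitors that CPC survivors dominate, leaving under 10% NTM where cleaner taps give 75% or more. Stagnation raises NTM DNA too, so qPCR cannot vouch for those colonies. Check heterotrophic plate counts instead, treating thousands per mL as a rough warning.

Randomly pick at least 10% of each sample's colonies for MALDI-TOF, using bead beating and a mycobacterial library. Multiply each count by its own fraction identified as NTM, report both figures and rerank. Flag competitor-dominated cultures as compromised, because they can hide NTM.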